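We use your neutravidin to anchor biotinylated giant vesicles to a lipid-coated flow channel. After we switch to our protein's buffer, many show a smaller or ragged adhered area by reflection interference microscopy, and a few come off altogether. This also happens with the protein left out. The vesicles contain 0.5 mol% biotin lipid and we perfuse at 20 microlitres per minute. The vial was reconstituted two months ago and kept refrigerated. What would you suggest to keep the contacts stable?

My best bet is an osmotic mismatch between the buffers. A weaker buffer swells the vesicles and peels back their contacts, while a stronger one can trap expelled water beneath them, making the contacts ragged. Measure both buffers and the vesicle interior solution, then match them to within about 10 mOsm/kg. Check for glycerol, since just 1% adds roughly 140 mOsm/kg.

Also check the recipe for detergent, which destabilises membranes, and for biotin or desthiobiotin from purification, which block new bonds. Dialyse or desalt the protein into matched buffer without them.

Flow is the other candidate, depending on your channel dimensions. The quickest test is to perfuse the original buffer using the same switching procedure. If contacts still deteriorate, ramp gently to 2 to 5 µL/min and eliminate bubbles and pressure jolts. If they hold, the new buffer is responsible.

Should you need stronger anchoring, use 1 to 2 mol% biotin lipid with a spacer in both membranes. Coat with 50 to 100 µg/mL neutravidin for 20 minutes, rinse thoroughly so free protein cannot saturate the vesicles, and allow 30 minutes for adhesion before starting flow. You will still need matched buffers, because trapped water can push even densely packed bonds aside without breaking them.

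The vial is unlikely to be at fault, since the contacts form initially. Try a fresh one if that initial binding also weakens.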